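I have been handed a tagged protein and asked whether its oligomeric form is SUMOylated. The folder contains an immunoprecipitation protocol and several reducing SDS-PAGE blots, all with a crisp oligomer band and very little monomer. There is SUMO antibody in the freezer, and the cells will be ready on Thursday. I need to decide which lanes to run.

If this oligomer survives SDS, it might bury SUMO on the membrane, however bright the tag looks. I therefore need to probe released monomers. I'll protect SUMO with N-ethylmaleimide, keep a routine reference, and give matched portions prolonged heating in reducing 2× SDS loading buffer, tentatively 5–60 minutes at 95°C. I want the mildest treatment that replaces nearly all oligomer with monomer. Then I'll look for new, tag-positive SUMO signal about 15–20 kDa above the monomer. Masking is thinly documented, so comparison with my reference will be the test.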